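Calcium imaging is meant to show how cells normally answer a stimulus. Yet rinsing cultured astrocytes into serum-free saline enlarges the responses of one genotype within minutes, probably because lipoproteins are withdrawn. A real difference between two genotypes then disappears.

Colony counting is meant to measure survival. But Candida yeast unable to make the sugar trehalose die in ordinary dilution buffer, probably from osmotic shock, so the plates understate how many were alive. In both assays, a routine preparatory step changes the cells under study.

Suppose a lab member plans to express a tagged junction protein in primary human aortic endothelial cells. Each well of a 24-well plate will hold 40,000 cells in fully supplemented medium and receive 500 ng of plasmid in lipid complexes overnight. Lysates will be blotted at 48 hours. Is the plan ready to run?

It is not. Like the rinse and the dilution, lipofection acts on the cells before anything is measured. Cytosolic DNA probably triggers an interferon response through TBK1/IKKε that suppresses the transgene, and overnight complexes can kill these cells. A sound construct could be discarded as defective.

Saline can be replaced, but the DNA is indispensable. We therefore inhibit the kinases temporarily, which gives about four to five times more protein in complete medium.

1. Use 100 ng DNA per well, or 2.5 µg per million cells.
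2. Add MRT67307 to 5 µM immediately before the complexes.
3. Rinse at four hours and give fresh medium that again contains 5 µM inhibitor.
4. Wash into inhibitor-free medium at about 24 hours.
5. Harvest at 48 hours, alongside a transfection without inhibitor to confirm the gain.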